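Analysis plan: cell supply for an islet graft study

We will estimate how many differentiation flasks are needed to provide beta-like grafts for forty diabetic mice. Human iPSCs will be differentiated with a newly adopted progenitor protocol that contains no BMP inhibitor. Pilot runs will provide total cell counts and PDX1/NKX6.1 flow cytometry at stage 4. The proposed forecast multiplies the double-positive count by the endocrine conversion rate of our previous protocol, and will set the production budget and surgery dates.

A forecast using the borrowed conversion rate could leave most animals without grafts. In at least one protocol lacking BMP inhibition, plentiful double-positive progenitors co-express intestinal CDX2 and produce very few beta-like cells under an otherwise effective induction. We will therefore measure conversion directly.

Each pilot will be co-stained for PDX1, NKX6.1 and CDX2 at the end of stage 4, with definitive endoderm as the negative control. We will report triple-positive cells divided by all PDX1+/NKX6.1+ cells. As no threshold is established, sister cultures will be scored for NEUROD1 and NKX2.2 on induction day three, and others will complete induction.

High co-expression with poor induction will trigger a second arm receiving 50 ng/mL Noggin throughout stages 2–4. This improves yield in the protocol known to be affected, but responses vary, so the original will run concurrently and the forecast will assume no rescue beyond what we measure. Poor induction with low co-expression will prompt review of the induction recipe.

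We will divide the C-peptide+/NKX6.1+ cells required by the better arm's measured yield per flask, round up, and book surgeries against that flask count.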